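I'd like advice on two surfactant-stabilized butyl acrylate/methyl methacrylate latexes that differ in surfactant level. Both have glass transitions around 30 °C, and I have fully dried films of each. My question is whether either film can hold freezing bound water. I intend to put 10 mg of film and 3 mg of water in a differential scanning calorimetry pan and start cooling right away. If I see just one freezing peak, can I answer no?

You cannot, because that preparation gives no freezing bound water peak in films like yours, even when cooled to −60 °C. They need days to take up water, and cycling the pan will not make up the time. After a week's immersion the peak appears near −45 °C. Skipping the immersion also lowers total bound water by roughly 15–50%.

Record the dry mass of a piece of each film, then submerge both in plenty of water for about a week. Weigh them again as you load the pans, taking the increase as total water. Run between −60 and 60 °C at 5 °C/min and examine the cooling leg. The peak near −20 °C is supercooled free water, and the one near −45 °C answers your question. For total bound water, subtract free water from total water.

Uptake is not always finished in a week, so follow extra pieces on the balance each day and avoid the word "equilibrium" for a film that is still gaining. Put both films in water today, and quote the immersion time beside each answer.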